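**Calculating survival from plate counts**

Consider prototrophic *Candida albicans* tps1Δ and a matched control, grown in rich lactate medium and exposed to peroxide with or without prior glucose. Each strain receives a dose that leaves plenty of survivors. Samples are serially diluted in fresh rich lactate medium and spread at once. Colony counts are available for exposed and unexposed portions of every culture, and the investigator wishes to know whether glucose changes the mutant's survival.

Trehalose-deficient cells can die when diluted in PBS, apparently from hypoosmotic shock, and this distorts survival ratios if the loss differs between treatments. Here the cells are diluted in the medium they grew in, so they meet no such osmotic drop, and the ordinary calculation applies.

Multiply each count by its dilution factor and divide by the volume plated. Divide the exposed titre by the corresponding unexposed titre to obtain survival. Then compare survival with and without glucose within each strain, using independent cultures as replicates, and report the difference with its confidence interval.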